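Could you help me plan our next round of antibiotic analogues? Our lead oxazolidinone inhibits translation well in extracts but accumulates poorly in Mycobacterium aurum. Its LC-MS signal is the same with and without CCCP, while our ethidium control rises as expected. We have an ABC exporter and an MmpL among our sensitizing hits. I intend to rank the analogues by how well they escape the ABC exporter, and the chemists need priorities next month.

Establish which transporter matters before ranking anything. CCCP can raise ethidium yet miss a drug's proton-driven efflux, so MmpL remains a candidate. How often this happens is unknown.

Knock down each transporter, fix half of each culture, and measure your lead. Divide depleted by undepleted accumulation separately for live and fixed cells. With fixation validated, an increase confined to live cells suggests efflux, whereas increases in both suggest leakiness. Require reversal by active protein but not by equally expressed inactive protein. Then rank your analogues against whichever transporter passes.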